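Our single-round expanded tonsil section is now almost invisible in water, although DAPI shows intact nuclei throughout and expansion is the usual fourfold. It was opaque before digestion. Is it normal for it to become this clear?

Yes, that is normal. Digestion and detergent break up or remove the proteins and lipids that scatter light, and fourfold expansion dilutes what remains about 64-fold by volume. The gel is now almost entirely water and matches its refractive index. With intact nuclei throughout and your usual expansion, you can go ahead and image.

The main risk is losing or tearing it. Light the dish from the side against a dark background to find the edges, remove the water with a fine pipette, and lift the gel on a coverslip. Mount it tissue side down on poly-L-lysine-coated glass to stop drift, keep it moist with water, and locate the section with DAPI at low magnification.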